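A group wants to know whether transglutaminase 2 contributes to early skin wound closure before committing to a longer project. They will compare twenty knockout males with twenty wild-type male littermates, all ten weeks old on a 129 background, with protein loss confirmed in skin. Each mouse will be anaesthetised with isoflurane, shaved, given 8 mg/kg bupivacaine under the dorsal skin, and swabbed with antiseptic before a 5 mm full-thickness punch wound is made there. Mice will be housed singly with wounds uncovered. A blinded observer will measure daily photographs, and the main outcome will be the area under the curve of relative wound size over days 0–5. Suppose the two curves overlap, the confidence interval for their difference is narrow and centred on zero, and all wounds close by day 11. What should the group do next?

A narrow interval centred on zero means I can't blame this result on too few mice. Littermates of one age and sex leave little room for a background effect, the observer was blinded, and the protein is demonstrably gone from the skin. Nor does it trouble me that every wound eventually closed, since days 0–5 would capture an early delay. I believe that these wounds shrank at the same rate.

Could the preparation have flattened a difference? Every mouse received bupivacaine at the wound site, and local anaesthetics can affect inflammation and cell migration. Those are processes through which transglutaminase 2 might act, so the drug could have removed the very advantage I was looking for. With no untreated wounds, I cannot tell whether the knockouts healed normally or the wild types were held back.

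I could not infer a lasting effect from a nerve block of a few hours. A small amount of experimental work has found, however, that wound-site bupivacaine can delay closure for several days and flatten a real genetic difference, while the wounds still finish closing on time. Laboratories do not all find this, and the link to inflammation is only a guess, so I treat it as a possibility to test here.

I would have the group postpone the decision and run both genotypes again, randomly assigning mice to the same bupivacaine dose or to saline. Every arm should receive the same systemic analgesia, chosen with the veterinarian because it too may affect healing. If a gap over days 0–5 opens with saline and shrinks as bupivacaine slows the wild types, the project has a phenotype to pursue. If the saline arms also give a tight null, I would let it go.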